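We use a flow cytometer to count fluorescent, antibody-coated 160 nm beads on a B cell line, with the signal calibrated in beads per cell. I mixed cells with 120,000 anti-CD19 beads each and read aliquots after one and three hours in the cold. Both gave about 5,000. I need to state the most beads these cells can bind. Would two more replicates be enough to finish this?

Replicates would only confirm where that suspension stops delivering beads. The cells may hold two or three times as many. Although about 96% of your beads remain free, they may differ in antibody number and orientation, with the small fraction that binds well already spent. That would affect a fluorescence reading as much as any other. Find out whether fresh beads raise the count.

1. Set up five tubes, each containing a million cells in 100 µL of cold PBS with BSA. Assign them one, two, three, four and five rounds.
2. Add 120,000 beads per cell from unused stock. Keep the tubes at 4°C for 30 minutes, mixing gently at 10-minute intervals.
3. Centrifuge for 10 minutes at 300 × g and throw away the supernatant. For each further round, resuspend in new buffer and repeat step 2. This exchange is the part that matters most.
4. After each tube's final round, wash twice by centrifugation. Read live single cells at fixed settings, making sure that the brightest stay within the linear range of your calibration.
5. Take a CD19-negative line through the whole series. Background grows with exposure and could otherwise pass for extra capacity.
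6. Include a single incubation with 360,000 beads per cell, lasting as long as three rounds. Extra rounds also add dose and time, and the evidence that they beat one large dose is thin.
7. Plot background-corrected loading against round number and report the level where it stops climbing. Three rounds may well suffice. If new beads add nothing, your 5,000 stands.

The explanation is unproven, and your beads may behave differently from other products. You can probe it by giving fresh cells either used supernatant or unused beads at equal concentration. Weaker labelling from the used material points to depletion. Spend your replicates on the final loading procedure.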